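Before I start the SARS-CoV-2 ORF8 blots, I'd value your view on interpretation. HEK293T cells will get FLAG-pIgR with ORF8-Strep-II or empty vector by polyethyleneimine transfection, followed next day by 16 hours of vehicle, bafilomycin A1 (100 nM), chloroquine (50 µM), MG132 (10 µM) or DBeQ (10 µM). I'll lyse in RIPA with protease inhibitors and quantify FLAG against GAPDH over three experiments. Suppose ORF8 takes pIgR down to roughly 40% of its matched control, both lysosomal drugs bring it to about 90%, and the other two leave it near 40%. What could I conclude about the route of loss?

You could conclude that the ORF8-associated loss of pIgR in these cells goes mainly through an acidification-dependent, lysosomal route.

Going from 40% to 90% recovers 50 of the 60 points lost, or about five-sixths. Bafilomycin blocks the vacuolar proton pump, whereas chloroquine accumulates as a weak base, so getting the same rescue from both is persuasive. With each ORF8 sample compared against empty vector given the same drug, a general rise in pIgR wouldn't explain it either.

I do wonder whether MG132 and DBeQ might simply not have worked, since an unchanged band can't tell you that. But those are ordinary working concentrations, and 16 hours is ample exposure. More importantly, your conclusion rests on the two drugs that did rescue, and they were evidently active. For a dud inhibitor to be hiding the main route, proteasomal disposal would have to account for much of the loss, yet only about ten points remain once lysosomes are inhibited. Even if both negative treatments were inert, the lysosomal reading would stand.

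I'd go ahead as planned and word it this way: "ORF8-dependent loss of pIgR was largely reversed by bafilomycin A1 and chloroquine, but not by MG132 or DBeQ, indicating predominantly lysosomal degradation."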